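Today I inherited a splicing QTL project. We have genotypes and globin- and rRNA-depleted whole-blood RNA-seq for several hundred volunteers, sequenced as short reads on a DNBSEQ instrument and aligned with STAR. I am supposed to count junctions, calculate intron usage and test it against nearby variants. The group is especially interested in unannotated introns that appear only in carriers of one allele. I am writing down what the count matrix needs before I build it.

An allele could create a junction without changing splicing. If it sits in a transcribed repeat and makes a read resemble the next copy along, STAR may split that read between the two. HISAT2 does this too. Every carrier could show the same false intron, with a respectable motif and overhang, so replication would only reassure me wrongly. Depleted libraries supply plenty of intronic repeat reads, and a different short-read instrument changes none of this.

I therefore need EASTR ahead of the counting step. For each junction it aligns the two 100-base splice-site windows, then checks similar flanks for multiple genomic copies and checks whether the 30 bases spanning the join map contiguously. I will remove flagged alignments from every sample and calculate intron usage afresh, noting flagged fractions by batch and, at interesting loci, by genotype. Repeat overlap alone will not be grounds for removal.

A flag is only a probable verdict. I will check that flagged junctions are largely unannotated with weak SpliceAI scores, and seek independent confirmation of our best surviving associations.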